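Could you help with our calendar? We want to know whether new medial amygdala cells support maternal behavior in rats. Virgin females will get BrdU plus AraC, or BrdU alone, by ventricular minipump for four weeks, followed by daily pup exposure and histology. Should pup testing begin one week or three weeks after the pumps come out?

Either date presumes that the drugs travel from their outlet to your cells. Compounds that are removed while they spread can stay confined near their source, even with prolonged delivery.

That is probably why ventricular BrdU and AraC act mainly on periventricular progenitors in rats and appear to miss the medial amygdala. On either date you could see few labeled cells and normal pup care, and wrongly dismiss cells you never suppressed.

Put a validation round on the calendar first. Pump AraC or vehicle only, and give everyone daily intraperitoneal BrdU throughout, usually 50–200 mg/kg, at the lowest reliable dose that spares growth. Compare counts in the amygdala and a periventricular nucleus. If only the latter drops, try local infusion and validate that. Book the pup tests once amygdala counts demonstrably fall.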